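A microbiologist naturally assumes that the colony with the widest halo on oil-misted agar has the most surfactant activity. Yet halos also reflect how far molecules travel. A strain with a modest halo can yield the most active extract, probably because its surfactant dissolves poorly and stays close.

Similarly, macrophages can release equal amounts of cytokine in response to a mutant bacterium and its parent, probably because they ingest more of a mutant that stimulates them less. Each readout blends the intended property with another, mobility or uptake, that differs between the contenders.

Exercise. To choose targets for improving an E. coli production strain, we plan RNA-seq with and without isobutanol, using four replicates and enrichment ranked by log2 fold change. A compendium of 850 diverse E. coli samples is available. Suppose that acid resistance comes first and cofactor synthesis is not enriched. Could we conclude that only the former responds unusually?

Solution. Fold change is also a blend, of the treatment's particular effect and the gene's general variability, or transcriptional plasticity. Like a mobile surfactant or a readily ingested mutant, a plastic gene is flattered. Acid resistance might be making a routine excursion while constrained cofactor genes make an exceptional one, so the conclusion does not follow.

Bacterial loads can be matched by dosing, whereas plasticity has to be regressed out. Estimate it from the compendium as the mean-corrected standard deviation of log expression. For significant genes in each direction, fit absolute log2 fold change against plasticity by log-log LOESS, then rerun enrichment on residual-based scores carrying the original signs. Report both analyses. If cofactor synthesis appears, confirm it independently. If acid resistance vanishes, say that it responds no more than its plasticity predicts.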